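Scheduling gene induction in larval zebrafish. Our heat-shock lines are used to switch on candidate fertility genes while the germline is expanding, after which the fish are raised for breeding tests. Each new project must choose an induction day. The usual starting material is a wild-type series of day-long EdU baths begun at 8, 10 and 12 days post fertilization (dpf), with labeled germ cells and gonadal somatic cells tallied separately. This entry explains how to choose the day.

1. Locate the expansion with phospho-histone H3 (pHH3), and never exclude a day because its germ cells lack EdU. Immersion can leave a growing germline unlabeled while most adjacent somatic cells label. Trusting that somatic control could make you induce too late. pHH3 does not depend on uptake.

2. Collect closely staged larvae at 8, 10, 12 and 14 dpf, because the signal can change severalfold in two days. Fix overnight at 4°C in 4% paraformaldehyde, then store in methanol at −20°C for 16 hours or longer.

3. Rehydrate, bleach if necessary, and treat with proteinase K to admit antibodies. Limit background by blocking for one hour in PBS with 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO.

4. Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C. Amplify pHH3 with an HRP secondary and fluorescent tyramide to reveal weak signal. Add a fluorescent secondary at 1:500 for Vasa, then DAPI. Optimize digestion, primary antibody and tyramide time once against a no-primary control, so that ages remain comparable.

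5. Image complete gonads at intervals no greater than 5 µm, and tally each germ cell once. Accept nucleus-wide pHH3, since counting only metaphase and anaphase loses prophase cells. Around 10 dpf, it is reasonable for about half to be positive.

6. Calculate 100 × positive germ cells / total germ cells per gonad. G2 cells may be included, so do not derive division rates or compare this with somatic EdU.

7. Plot total germ cells by age, and check death with cleaved caspase 3. The EdU problem is not reported consistently across labs, so compare your own series with these totals. Blank germ cells during growth identify a failed assay.

8. Schedule induction for when the pHH3 index is climbing, provided that totals subsequently rise. Counts alone may trail the index by about two days.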